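You might think that the potassium channel subunit β3a was simply inactive. Inject frog eggs with equal amounts of RNA for mouse β3a and human β2, and the currents look like β2 alone. Yet β3a works well by itself. Nobody knows why it loses in company.

Or take counting DNA breaks by enzymatically adding fluorescent nucleotides. Include plenty of ordinary nucleotides and you count fewer breaks, probably because those win the race for the ends. The mechanisms may differ, but in each case a capable molecule looks feeble beside a rival.

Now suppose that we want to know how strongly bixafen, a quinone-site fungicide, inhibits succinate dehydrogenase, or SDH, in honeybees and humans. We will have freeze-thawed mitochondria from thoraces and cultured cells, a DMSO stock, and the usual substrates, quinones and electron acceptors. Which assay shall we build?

Bixafen is our capable molecule, and any quinone we pipette in is its rival. Here we know the mechanism: they compete for one pocket. We would underestimate potency, possibly more in one species than the other.

So add none, and let the membrane's quinone carry electrons onward to cytochrome c. Equalize uninhibited SDH activity, supply 10 mM succinate with cyanide and rotenone, add bixafen, and watch 50 µM cytochrome c become reduced at 550 nm. Then titrate again using 20 mM glycerol-3-phosphate, which needs complex III but not SDH. If that IC50 approaches the succinate value, a real possibility with bixafen in bees, report that both complexes may contribute.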